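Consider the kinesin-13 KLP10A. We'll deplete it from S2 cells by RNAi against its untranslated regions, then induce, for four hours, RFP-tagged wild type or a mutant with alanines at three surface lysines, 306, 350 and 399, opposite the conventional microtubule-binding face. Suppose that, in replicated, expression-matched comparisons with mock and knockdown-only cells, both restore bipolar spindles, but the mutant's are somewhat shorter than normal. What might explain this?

The likeliest explanation is that these lysines form a second tubulin-binding site that normally restrains spindle shortening, perhaps by bridging microtubules or limiting where KLP10A acts. We might wonder whether the substitutions simply damage the depolymerase, but weaker depolymerization should lengthen spindles, and ours are shorter at matched expression. Grossly misfolded or mistargeted protein should likewise resemble the knockdown, whereas our mutant restores bipolarity. A subtler redistribution along the spindle remains possible, but that is one way losing a binding surface would produce its effect. We therefore infer that this surface is dispensable for bipolarity but helps set spindle length, with its loss tipping the balance towards microtubule shortening.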